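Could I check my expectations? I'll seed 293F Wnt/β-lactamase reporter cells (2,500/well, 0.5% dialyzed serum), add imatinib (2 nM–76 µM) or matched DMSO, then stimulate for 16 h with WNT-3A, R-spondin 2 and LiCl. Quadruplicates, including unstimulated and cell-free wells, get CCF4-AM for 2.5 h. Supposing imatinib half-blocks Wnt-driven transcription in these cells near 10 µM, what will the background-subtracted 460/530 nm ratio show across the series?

Let's start with what makes the colours. Intact CCF4 emits green at 530 nm, and β-lactamase cleavage shifts it to blue at 460 nm. Stimulated cells therefore give a high ratio and unstimulated cells a low one. Since imatinib goes in before stimulation, we are preventing enzyme from accumulating and needn't wait for it to decay.

Could cell death imitate that? With only 0.5% serum, little imatinib is protein-bound, and overnight exposure to several tens of micromolar could injure cells. However, dead cells neither load nor retain the dye well, so they drop out of both channels. Once we subtract the cell-free background, losing even half the cells leaves the survivors' ratio about the same. To create a false midpoint, we would need near-total loss or a general shutdown of protein synthesis around 10 µM, which is unlikely in 16 h in 293 cells that don't depend on ABL signalling. Toxicity is more plausible at the top one or two doses, where the curve should already be low. If both raw channels approach the cell-free values there, we should discard those ratios.

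We should also ask whether the ratio tracks transcription proportionally. Extensive substrate cleavage over 2.5 h can bend that relationship and shift the apparent midpoint. With a working stimulated-to-unstimulated window, we would expect a modest shift, with the direction of the response unchanged.

So we expect the ratio to sit at the stimulated DMSO level from 2 nM to around 1 µM, then fall sigmoidally, passing halfway to the unstimulated level near 10 µM, perhaps within a factor of two. For a Hill slope of one, roughly 20% of the window remains at 38 µM and 12% at 76 µM. The bottom plateau may be incomplete, so we should anchor the fit with the unstimulated wells.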